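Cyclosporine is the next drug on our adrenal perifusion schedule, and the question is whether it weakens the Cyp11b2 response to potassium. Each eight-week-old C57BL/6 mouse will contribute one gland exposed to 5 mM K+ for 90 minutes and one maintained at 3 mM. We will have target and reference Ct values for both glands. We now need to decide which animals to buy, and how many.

Begin with a resting transcript level B. Potassium multiplies it by F, so the ratio between an animal's glands is BF/B = F. Because Ct falls by one for each doubling, the stimulated-minus-resting difference in normalized Ct is ΔΔCt = −log₂F.

If the drug removes a fraction q of this shift, it separates the treatment groups by d = q × log₂F cycles. Reaching 80% power takes approximately n = 16s²/d² mice per group, where s is the standard deviation of ΔΔCt.

Everything therefore depends on F, which depends on sex. In female fragments F is about 2, making d about q. In male fragments it is about 1, making d nearly zero however good the drug is. Buying males to reduce s by avoiding the estrous cycle sacrifices the signal itself.

Buy females, and estimate F and s in a vehicle-only run before fixing n. Feed less than 0.02% potassium overnight, as the working protocol does, although that may prove unnecessary. The male value is tentative, and adding a separate male group to that run would check it.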